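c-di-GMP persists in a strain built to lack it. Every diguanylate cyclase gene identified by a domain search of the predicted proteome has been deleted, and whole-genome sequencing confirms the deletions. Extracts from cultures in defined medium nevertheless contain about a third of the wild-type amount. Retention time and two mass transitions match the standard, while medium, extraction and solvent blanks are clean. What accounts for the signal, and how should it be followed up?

My best bet is a cyclase that the search missed. Sequencing confirms your deletions, but a proteome search skips pseudogenes and unannotated genes. In order, I would consider:

- A GGDEF gene is listed as a pseudogene or missing from the annotation or assembly, perhaps on a plasmid. An intact catalytic domain beyond a stop or frameshift may still be made by translational restart or readthrough. This may not hold in your organism, so test each candidate. Assemble your reads de novo, including unmapped ones, search all six frames with the GGDEF profile, and look for start codons near any disruption.
- A divergent or supposedly degenerate domain is active. Revisit rejected hits with HHpred or Foldseek.
- The stock carries a contaminant, which medium blanks would miss. Check the reads for foreign DNA and retest three colonies after restreaking twice.
- A coeluting compound mimics c-di-GMP. This is less likely, but two transitions do not exclude it.

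Start the searches today, and treat a dried, redissolved extract with a c-di-GMP phosphodiesterase such as RocR. Include heat-inactivated enzyme and a spiked extract as controls. Loss of the peak supports its identity. If it survives while the spike is digested, use high-resolution MS and a different column.

Express candidates in E. coli alongside catalytic mutants, cloning pseudogenes through to the intact ortholog's stop codon. Use empty vector as the baseline, since dead cyclases can sometimes lower c-di-GMP. Then delete and complement the active ones in your deletion strain. One remaining enzyme could easily supply a third of the pool. If no candidate emerges, screen a genomic library in E. coli carrying a c-di-GMP reporter.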